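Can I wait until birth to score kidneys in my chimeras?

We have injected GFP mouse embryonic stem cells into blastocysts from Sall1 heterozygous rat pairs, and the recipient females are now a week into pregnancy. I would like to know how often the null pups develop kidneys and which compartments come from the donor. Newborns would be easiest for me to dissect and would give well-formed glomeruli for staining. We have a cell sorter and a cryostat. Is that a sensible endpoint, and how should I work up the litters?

Yes, collect at birth. The combination that forces an early harvest is rat cells in a mouse embryo. There, kidneys form only at around 30–40% rat cells in the tail or more, and those embryos are apparently lost by about E14.5, so people must dissect at E13.5 and mature the kidneys in culture. You are putting mouse cells into rats, and rescued animals in that direction can reach term.

Here is how I would handle the litters.

1. Watch the females closely around delivery and collect promptly. Pups without kidneys die soon after birth and may be eaten. Record every pup, including any found dead.
2. Check each pup for GFP, euthanise it under your approved protocol, and record whether it has zero, one or two kidneys. Photograph the ureters and bladder too.
3. Dissociate a piece of tail, measure the GFP-positive percentage and sort the negative cells.
4. Genotype those cells with an assay specific to the rat Sall1 alleles. The donor carries intact Sall1, and the presence or absence of kidneys cannot tell you the host genotype.
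5. Divide the number of live null chimeras with at least one kidney by the total number of live null chimeras. Give both counts and show each animal's donor percentage, because sparse contribution can explain a failure.
6. Section the kidneys and stain for GFP with WT1, LTL and a collecting duct marker. Add a nuclear counterstain so that unlabelled host cells are not overlooked.
7. Compare them with kidneys from non-null chimeric littermates. In rescued nulls, expect donor-derived nephron epithelium, with host cells still present in the collecting ducts, stroma and vessels. Species-specific RT-qPCR can support the staining.

Keep your claim to kidney formation and cellular origin. Good newborn histology does not establish renal function or long-term survival.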